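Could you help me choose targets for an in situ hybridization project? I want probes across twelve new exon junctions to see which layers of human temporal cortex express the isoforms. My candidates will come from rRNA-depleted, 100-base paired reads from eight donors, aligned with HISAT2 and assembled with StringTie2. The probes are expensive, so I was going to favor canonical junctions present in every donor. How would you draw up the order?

Run EASTR on all eight alignments before you assemble or choose anything. It removes alignments at suspect junctions using the similarity of their flanks and the genomic copy number of that sequence. HISAT2 reports false introns between neighboring similar repeats, and they can be canonical, shared by every donor and even annotated, so your ranking could favor them. Expect suspect junctions in about 7% of your spliced alignments, five to eight times the share in poly(A) cortex libraries. Save the flagged list, assemble the filtered reads, and order probes for twelve survivors that also pass your usual checks.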